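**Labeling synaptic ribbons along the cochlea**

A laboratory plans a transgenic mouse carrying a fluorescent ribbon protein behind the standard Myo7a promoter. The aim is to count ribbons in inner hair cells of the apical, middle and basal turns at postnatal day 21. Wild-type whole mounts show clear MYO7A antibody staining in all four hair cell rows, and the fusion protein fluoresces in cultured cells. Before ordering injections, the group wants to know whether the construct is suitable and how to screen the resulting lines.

A hasty review would reject this promoter because the project includes the basal turn, and would send the group off to rebuild a suitable construct. The promoter does fail when basal outer hair cells must express the transgene. It follows only the canonical Myo7a isoform, which fades from apex to base in those cells, while antibodies also detect other isoforms. Here, however, every ribbon to be counted lies in an inner hair cell. The canonical isoform supplies most of the MYO7A in that cell type, and its promoter is strong there. Keep the design and proceed as follows.

1. Record the target as inner hair cells in all three turns at day 21.
2. Confirm that the cloned fragment is the standard one from around the first exon, and that the coding sequence and polyA signal are intact.
3. Generate several founders and breed each as a separate line, since integration site and copy number can affect any transgene.
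4. Collect cochleae at day 21 from carriers and nontransgenic littermates, and stain for MYO6, which is stable along the cochlea.
5. Image the apical, middle and basal turns with identical settings, using the littermates to establish background.
6. For each turn, record the fraction of inner hair cells that are positive. For each cell, divide background-corrected transgene intensity by background-corrected MYO6 intensity. Score outer hair cells separately.
7. Choose a line with consistent inner hair cell labeling and clearly resolved ribbons, and begin counting.

The reporter evidence for this promoter is limited and qualitative, so let these measurements decide which line to keep. Expect some signal in apical outer hair cells, and exclude those cells by position. Dark outer rows at the base are no reason to discard a line, because they contribute nothing to the count.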